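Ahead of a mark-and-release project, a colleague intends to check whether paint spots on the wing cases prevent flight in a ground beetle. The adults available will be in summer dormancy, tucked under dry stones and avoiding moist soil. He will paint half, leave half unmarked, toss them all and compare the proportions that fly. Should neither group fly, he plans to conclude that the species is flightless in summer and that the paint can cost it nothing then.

That last inference is unsafe. Both groups could be able to fly and still drop, concealing any harm from the paint. Fully dormant *Luprops tristis* give no flight on tossing but depart en masse from a wet tile.

He should try that arrangement: an earthen tile in a plastic tray, away from the walls, with water half covering it. Beetles go on the exposed surface in random batches of 20, with a time limit well beyond the slowest takeoff in a pilot.

Success is not guaranteed. The effect is known in one species at one site, and its reach to ground beetles or true diapause is unsettled. He should first compare about 20 unmarked beetles each by toss, wet tile and dry tile, matching handling, light, temperature, waiting time and the tiles' slippery barriers.

If all fail, he should test the setup with active adults and dissect dormant ones before claiming muscle loss. Otherwise he should compare painted and unpainted beetles with the test that elicits flight best, keeping the toss if it does equally well.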